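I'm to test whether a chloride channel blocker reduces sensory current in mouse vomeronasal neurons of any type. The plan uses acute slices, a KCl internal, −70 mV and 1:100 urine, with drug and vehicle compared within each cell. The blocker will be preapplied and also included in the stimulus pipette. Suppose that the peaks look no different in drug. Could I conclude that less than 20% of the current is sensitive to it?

People will wonder whether the puff washes the blocker away, but it's in the puff too.

My concern is that I'd be turning a failure to see a change into an upper limit. That only works if a change of the stated size would have been visible. With a signal close to the noise, an assay returns "no difference" for modest effects and for absent ones alike.

The urine response under these conditions is about 2–4 pA, even with KCl inside. The 20% I'd be claiming to exclude is about 0.6 pA, comparable to the fluctuations in the recording. So no, similar peaks wouldn't justify the limit, and I might dismiss a real component of the current.

To make a negative result informative, I need the much larger response to 10 nM 17β-estradiol 3,17-disulfate (E1050). I can plan around 500 pA, so 20% becomes 100 pA. The size difference is unexplained, and the figure comes from mice deficient in an InsP3 receptor, so I'll confirm it in ours. I'll screen the apical layer and accept a yield between under 1% and about 12%. Repeated 5 s pulses will give me the coefficient of variation, and I'll use enough pulses, n, to bring CV × √(2/n) below about 0.07. Then I'll report each cell's block with its confidence interval, claiming the limit only where that interval excludes 20%, and only for steroid-responsive neurons.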